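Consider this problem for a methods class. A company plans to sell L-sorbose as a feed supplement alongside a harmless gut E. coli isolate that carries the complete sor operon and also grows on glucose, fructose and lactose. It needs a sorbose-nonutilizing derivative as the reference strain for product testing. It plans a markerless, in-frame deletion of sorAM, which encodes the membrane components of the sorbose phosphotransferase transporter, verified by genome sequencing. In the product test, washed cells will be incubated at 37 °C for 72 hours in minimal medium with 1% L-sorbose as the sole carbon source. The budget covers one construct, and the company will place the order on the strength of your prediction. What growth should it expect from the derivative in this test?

You would expect no growth if SorAM were the only way for sorbose to enter the pathway, so that is the assumption to examine.

Washing removes carried-over nutrients, and internal reserves cannot sustain much growth. A sequenced deletion will not revert, and the remaining soluble transporter subunits cannot carry sugar across the membrane alone. However, your in-frame deletion preserves the regulator and the catabolic enzymes. Any other route that supplies sorbose 1-phosphate would reconnect the pathway.

Your isolate grows on glucose and fructose, so it very probably has working phosphotransferase systems for both. These are not perfectly specific, and they can accept L-sorbose, the C5 epimer of D-fructose, phosphorylating it on entry. Your medium contains 10 g/L divided by 180 g/mol, or about 56 mM, enough for even a low-affinity route to matter.

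Could those routes stay too quiet? Sorbose may induce them poorly, but they have basal expression, and washing does not remove transporters made during preculture. The retained sor genes could then be induced, and 72 hours allows slow growth to accumulate or mutants with higher uptake to emerge. The failure of ordinary sorbose-negative E. coli to grow is no reassurance, since those strains generally lack the downstream pathway too.

You should therefore expect the sorAM derivative to grow, probably more slowly and after a longer lag than its parent, but enough to spoil it as a negative reference. I am moderately confident of this, although the rate in your isolate cannot be predicted.

Spend the one construct on deleting the whole sor operon instead, including sorE, which encodes sorbose-1-phosphate reductase. That blocks utilization whichever transporter admits the sugar, and I would expect no appreciable growth. Before adopting the strain, run the full 72-hour test alongside the parent and a no-carbon control.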